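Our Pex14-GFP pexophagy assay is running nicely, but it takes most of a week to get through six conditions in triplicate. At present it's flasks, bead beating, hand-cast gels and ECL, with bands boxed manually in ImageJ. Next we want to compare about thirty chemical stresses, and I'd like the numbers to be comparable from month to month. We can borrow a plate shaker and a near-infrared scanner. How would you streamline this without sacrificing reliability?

I'd move to deep-well cultures, alkaline lysis, precast gels and near-infrared detection. Grow one batch through your usual peroxisome induction, then split it into 24-well deep-well plates at 2 to 3 ml per well, with breathable seals for aeration. Run biological replicates on separate days and shuffle well positions.

Harvest about 2 OD units into 10% TCA, wash with water, incubate in 0.1 M NaOH for five minutes, pellet and heat in SDS buffer. Use 26-well gels, low-fluorescence PVDF and an 800 nm secondary. Quantify free GFP over total GFP with a fixed box template and background rule. Before switching, compare both workflows on your six conditions and check linearity with a dilution series.

For monthly comparability, freeze single-use aliquots of one large reference lysate and load it on every gel. Include vehicle, starvation and atg36Δ controls (for cerevisiae) in each run, and keep antibody lots and scanner settings constant.

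Some chemicals will distort the readout itself. DTT and agents that raise vacuolar pH can suppress cleavage despite delivery, so also test each stress combined with starvation, and image any that lower the signal. Start with two doses and check viability, since dying cells can give misleading fragments.

If you expand to hundreds of conditions, screen a pH-sensitive peroxisomal reporter by flow cytometry and blot only the hits.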